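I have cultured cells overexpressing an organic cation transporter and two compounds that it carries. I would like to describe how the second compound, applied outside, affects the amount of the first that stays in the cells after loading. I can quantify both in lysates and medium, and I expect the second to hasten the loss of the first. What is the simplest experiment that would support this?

Most people would run an uptake competition assay and infer that two substrates will exchange. Uptake can miss what happens on the way out, however. In OCT1-overexpressing HEK293 cells, sumatriptan does not inhibit dobutamine uptake, yet it roughly doubles retention of preloaded dobutamine, well below its own uptake Km. Your pair may differ, so your best bet is to measure release itself.

Give the cells 1 µM of the first compound for 60 minutes. Wash twice in buffer at 37 °C, then add buffer with or without 10 µM of the second. Sample at zero and before one minute to check loading and early loss, and again at 2, 5 and 10 minutes. Express the remaining compound as a treated-to-buffer ratio.

Also bring empty-vector and expressing cells to similar starting contents, and assay cells and medium at 0 and 2 minutes under both conditions. Slowing restricted to expressing cells needs the transporter, at least for the partner's entry. Shared slowing points elsewhere.

Report the direction you measure, and reserve "trans-stimulation" for faster release that depends on the transporter.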